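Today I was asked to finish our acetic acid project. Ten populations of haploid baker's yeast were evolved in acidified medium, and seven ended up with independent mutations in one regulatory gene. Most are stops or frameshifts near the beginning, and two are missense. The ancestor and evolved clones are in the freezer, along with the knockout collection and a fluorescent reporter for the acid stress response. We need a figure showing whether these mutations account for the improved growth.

Rebuild the exact evolved alleles in the ancestor before anything else. I will choose a stop, a frameshift and a missense change, and introduce each at the native locus without disturbing other sequence. If I leave a marker, my wild-type control gets the identical insertion.

Pulling the collection knockout would be quicker, but it tests complete absence, and even repeated early truncations do not establish that. Some activity might survive. The knockout could be acid sensitive while the real alleles protect. Nor would the reporter settle it, because both could shift fluorescence the same way and still have opposite effects on growth.

The figure should show tenfold dilutions of the ancestor, each reconstruction and its evolved clone, on unstressed plates and at precisely the acid concentration and pH used for selection. A deletion, ideally in our background, can sit alongside them.

I will call an allele sufficient when its reconstruction grows like the evolved clone, and deletion-like only if the deletion does too. Partial tolerance would send me to a backcross to look for additional mutations.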